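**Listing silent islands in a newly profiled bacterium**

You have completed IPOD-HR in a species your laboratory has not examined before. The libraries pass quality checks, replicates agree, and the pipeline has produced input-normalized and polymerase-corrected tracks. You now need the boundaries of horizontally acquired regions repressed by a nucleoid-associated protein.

The standard approach calls extended enrichment, which overlooks any silencer whose complexes are depleted from the interphase. Lowering the cutoff does not help. For example, *Vibrio cholerae* yields positive domains that are relatively GC-rich and enriched for metabolic functions, while much of its AT-rich, H-NS-associated foreign DNA reads negative.

**Call both directions.** Prepare 256 bp and 512 bp smoothed z-scores. Find spans of 1,024 bp or more where the latter's median exceeds the former's 90th percentile. Widen them until the median fails or the signal crosses zero. Repeat on negated scores with their own threshold, and save the outputs separately.

**Exclude false troughs.** Discard negative calls that appear only after polymerase subtraction. Check for low expression and replicate support, and mask repeats lacking unique input coverage.

**Identify the relevant class.** Test both unfiltered classes for AT content, mobile elements and known binding using length-matched permutations. If known targets score positive, conventional calling suffices for them. Sign depends on organism and protocol, so confirm assignments through binding data or derepression in a deletion strain.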